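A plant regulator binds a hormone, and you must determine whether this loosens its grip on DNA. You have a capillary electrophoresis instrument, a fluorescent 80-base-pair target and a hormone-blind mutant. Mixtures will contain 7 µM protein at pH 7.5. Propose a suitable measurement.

Answer. Calculating binding from the shrinkage of the free peak would credit every loss to one process, inflating it. Sludge tests similarly overrate biodegradation by counting all carbon that leaves solution, some of which probably sticks to surfaces.

Here, precipitated DNA might never reach the detector and would count as bound. In slab-gel assays, a ligand can restore free probe by preventing precipitation, leaving affinity nearly unchanged. The same should be suspected in a capillary. Both this and true release need hormone binding, so the mutant cannot distinguish them.

Measure the complex peak separately, and compare supernatant fluorescence before and after spinning, with and without hormone. Then obtain Kd from full titrations in cleared solution. Conclude loosening only if saturating hormone raises it clearly beyond replicate error and a nonbinding analogue's effect.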